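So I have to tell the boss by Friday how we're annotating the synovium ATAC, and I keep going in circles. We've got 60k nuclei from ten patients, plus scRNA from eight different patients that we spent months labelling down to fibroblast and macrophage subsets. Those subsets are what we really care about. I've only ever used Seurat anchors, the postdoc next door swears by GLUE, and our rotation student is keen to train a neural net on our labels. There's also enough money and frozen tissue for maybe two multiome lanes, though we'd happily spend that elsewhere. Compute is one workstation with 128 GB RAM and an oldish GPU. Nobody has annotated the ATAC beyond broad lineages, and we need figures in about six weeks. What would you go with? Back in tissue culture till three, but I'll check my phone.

I'd go with Seurat anchors, run separately within each lineage, and use GLUE as a second opinion. You know the tool, it fits your workstation, and your main limit is probably how distinct those subsets are in chromatin. I'd skip the custom net, because learning your RNA labels well doesn't mean it will transfer to ATAC. Give the student the GLUE run instead, trained without labels and followed by a 30-neighbour kNN classifier fitted on the RNA embedding. Adding a simple RNA-label classifier during integration usually brings no gain and tends to make GLUE's transfer worse. Your tissue could be an exception, but you'd need ATAC subset labels to check.

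In the first two weeks, split both datasets into fibroblasts and myeloid cells and recompute the reductions within each. Find CCA anchors on gene activity using 2,000 to 3,000 variable genes from that lineage's RNA, then transfer labels weighted by LSI components 2 to 30. Start by leaving scores below about 0.5 unassigned. GLUE on the same subsets should be manageable on an older GPU.

Use week three to test the calls. Trust a subset if both methods broadly agree, it appears in several patients, and its pseudobulk shows the expected accessibility, ideally at markers withheld from the transfer. Expect lining versus sublining fibroblasts to separate more readily than finer sublining or macrophage states. Merge what you can't distinguish, and make GLUE the main method if it does clearly better on those checks. That leaves three weeks for figures.

Hold the multiome money until that checkpoint. Spend it only if a subset central to the paper remains unresolved, in which case pool several patients across the two lanes, demultiplex by genotype and use Seurat bridge integration. Those data would probably arrive after your deadline, so ask the core about turnaround now.

For Friday, you could say: "We'll transfer our labels within each lineage, cross-check with a second method and have figures in six weeks. We'll only pay for multiome if a key subset can't be resolved."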